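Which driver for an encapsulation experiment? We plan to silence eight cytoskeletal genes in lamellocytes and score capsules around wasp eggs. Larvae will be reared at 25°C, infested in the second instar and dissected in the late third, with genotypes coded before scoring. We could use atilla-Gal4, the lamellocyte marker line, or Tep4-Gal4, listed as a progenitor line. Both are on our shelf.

Best answer: Subjective capsule scoring is the usual concern, but coding the genotypes takes care of bias.

Look instead at how little time separates the start of silencing from the job the cell must do. Destroying a message doesn't destroy protein already made, so a cell that matures quickly can probably work on its reserves. Lamellocytes take about two days to form, and atilla-Gal4 comes on only during that process. You could get intact capsules and wrongly call a gene dispensable.

Take Tep4-Gal4 (Bloomington 76750). Despite its listing, it is active in lamellocytes too, drives a reporter there more strongly than atilla-Gal4, and depletes protein while leaving neighboring plasmatocytes alone. The benefit of its head start hasn't been isolated, so stain for your targets where you can.

Check the setup on spread cells with frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate. WAVE or Arp2/3 knockdown leaves them looking normal. Finally, count lamellocytes in every cross. If numbers fall, a failed capsule might reflect disturbed production, so retest that gene with a later driver.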